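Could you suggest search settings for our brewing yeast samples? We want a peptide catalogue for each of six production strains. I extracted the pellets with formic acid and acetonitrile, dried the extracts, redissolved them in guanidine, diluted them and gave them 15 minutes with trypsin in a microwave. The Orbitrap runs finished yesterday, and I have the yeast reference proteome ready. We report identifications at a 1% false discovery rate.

Begin with five missed cleavages. Such a short, hot digest can leave most peptides only partly cut, and the customary limit of two prevents many correct sequences from being scored. The output would still look normal, since excluded peptides never appear in it.

First, convert every fragmented precursor, identified or not, to neutral mass with M = z × (m/z − 1.0073). A thorough digest puts the great majority below 3,000 Da. If around half of yours are heavier, suspect incomplete cutting. Allow peptides up to about 6,000 Da, with length and charge limits to match.

Next, search two representative files at limits of two, three, four and five, keeping the 1% false discovery rate and everything else fixed. Go higher if counts keep rising, and apply the smallest limit near the plateau to all six strains. Confirm that the new peptides contain the extra uncut sites and score well above decoys.

Similar bacterial preparations give roughly two to three times as many peptides this way. That estimate is unconfirmed for yeast, so let your own searches decide.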